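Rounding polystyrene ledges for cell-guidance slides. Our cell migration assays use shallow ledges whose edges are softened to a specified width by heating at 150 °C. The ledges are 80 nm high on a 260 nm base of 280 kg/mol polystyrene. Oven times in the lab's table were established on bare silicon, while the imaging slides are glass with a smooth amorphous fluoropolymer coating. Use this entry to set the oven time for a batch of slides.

1. Take the slip length b as about 340 nm, because the melt slides on this coating. Above roughly 100 kg/mol, b plateaus near 300–350 nm. The plateau is aNe/n, with monomer size a = 0.3 nm, Ne = 517 monomers between entanglements and adsorption parameter n = 0.45. Keep these values together, since n was fitted with that Ne.

2. Do not substitute other estimates. Tens of nanometres applies only to short chains, and dewetting values can be a hundredfold too large.

3. Add half the ledge height to the base, giving h₀ = 300 nm. Calculate F ≈ 1 + 3b/h₀, here 4.4, because sliding carries most of the flow.

4. Divide the tabulated time by F. The unadjusted time would leave edges about 45% too wide, as width grows with t^(1/4).

5. Heat one slide beside an identical film on silicon and scan both, because F is approximate. Fit the silicon with b = 0 for v, the surface tension divided by viscosity. Fix v and the thicknesses, fit the slide's b using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³], and update F.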